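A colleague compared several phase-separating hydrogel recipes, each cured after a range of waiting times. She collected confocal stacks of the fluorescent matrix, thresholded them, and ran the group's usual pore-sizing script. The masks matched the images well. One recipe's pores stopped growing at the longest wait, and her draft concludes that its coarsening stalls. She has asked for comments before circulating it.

First, search that recipe's pores for trapped matrix droplets. Distance-based sizing counts them as walls, and one central speck can halve a diameter even in an accurate mask. If they are present, copy the masks for all recipes, relabel matrix islands wholly surrounded by pore in 3D as pore, and measure again. Working slice by slice would erase real struts. This correction is not well tested, so confirm it with manual wall-to-wall measurements that ignore droplets. If the plateau vanishes, the claim of stalled coarsening should go.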